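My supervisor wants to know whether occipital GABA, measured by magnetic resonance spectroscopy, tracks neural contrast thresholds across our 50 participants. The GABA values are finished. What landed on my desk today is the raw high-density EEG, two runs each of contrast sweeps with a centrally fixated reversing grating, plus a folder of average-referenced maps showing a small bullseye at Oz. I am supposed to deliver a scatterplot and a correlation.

That small bullseye catches my eye. The response drops off steeply around Oz, whereas ongoing posterior activity probably looks much the same at neighboring sites. The current reference leaves that activity in, and noisy thresholds would drag any real GABA correlation toward zero.

Before plotting anything, then, I'll mend bad channels and re-reference to the Oz, O1, O2, POz and Iz average. This Laplacian-like subtraction will eat some response, but it may remove a much greater share of the noise. From trial-averaged spectra I'll get z at the reversal rate relative to surrounding bins, and pick each participant's best lone electrode over the high-contrast half. Following the sweep toward faintness, I'll mark the last nonsignificant step that has three or more of the four before it over 2.33.

Whether this helps our recordings needs checking. With the GABA file still closed, I'll compare run-to-run ICC(3,1) and lost estimates against the old reference and settle the pipeline. Only then will I correlate, calling the outcome an EEG threshold, since it may say little about perception.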